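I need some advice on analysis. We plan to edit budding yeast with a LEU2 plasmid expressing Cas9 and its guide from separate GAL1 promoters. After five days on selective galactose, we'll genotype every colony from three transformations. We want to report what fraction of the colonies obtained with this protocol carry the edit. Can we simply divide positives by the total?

You are measuring after growth under a burden, which gives an advantage to cells that escape it. In HIV reporter infections, for instance, T cells with silent viral copies probably outgrow those with active ones, making late counts a poor measure of initial integration.

Escape may well occur on your plates. Two GAL1 promoters can recombine, probably removing editing machinery and producing large, poorly edited colonies. That is why anyone choosing just a few should take small ones.

To distort your figure, though, size would have to influence which colonies get tested, and you're testing them all. Recombinants are real failures of this protocol, so they belong in the denominator. Genotype with primers outside the donor arms, divide confirmed positives by total colonies for each transformation, and report the three fractions and their mean, with no correction for size.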